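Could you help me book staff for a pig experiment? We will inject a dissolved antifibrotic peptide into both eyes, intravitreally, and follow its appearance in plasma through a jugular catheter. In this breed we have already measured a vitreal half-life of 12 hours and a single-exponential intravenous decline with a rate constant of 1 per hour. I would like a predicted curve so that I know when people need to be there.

Staff both an early and a late sampling window, and simulate a curve for each. Your 12 hours describes how fast peptide leaves the vitreous. It may then spend nearly as long in an intermediate stage before reaching blood.

For the early curve, feed the combined dose from both eyes directly into plasma at k1 = 0.058 per hour. That peaks at about 3 hours. For the late curve, pass the vitreal amount A through a transit pool B, where dB/dt = k1·A − k2·B, and let k2·B enter plasma. Setting k2 equal to k1 moves the peak to about 18 hours, and varying it threefold each way gives roughly 10–30 hours. A single day shift would miss it.

Draw at 0.5, 1, 2, 3, 5, 8, 12, 16, 20, 24, 30, 36, 48 and 72 hours. Afterwards, estimate k2 from these concentrations, keeping your vitreal and intravenous parameters fixed.

Support for the delay is limited, and some drugs peak well within one vitreal half-life. Overlay both models on your observed rise, peak and tail before choosing.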